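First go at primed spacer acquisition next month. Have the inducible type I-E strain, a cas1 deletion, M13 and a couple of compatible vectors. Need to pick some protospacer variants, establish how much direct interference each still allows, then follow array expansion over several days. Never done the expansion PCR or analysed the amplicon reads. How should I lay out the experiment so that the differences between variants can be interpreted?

Measure interference in the cas1 deletion and acquisition in the cas1-positive strain, using identical targets and induction. I would start with plasmids, because M13 adds reinfection and selection for resistant cells.

- Choose about six targets in one backbone: a perfect match, two PAM variants, two seed mismatches and a no-protospacer control. Keep position and orientation fixed, and make one mismatch a known escape mutation.
- Measure interference by transformation efficiency relative to that control, using three batches of cells induced before you make them competent. Then follow plasmid loss, which can resolve weaker activity. Don't score interference from M13 plaque counts alone, since a weakened target can plaque fully and be mistaken for one that primes without any interference.
- For acquisition, establish the plasmids with cas genes repressed, then induce three independent colonies each without target selection. Passage 1:100 daily, sampling at 0, 4, 8, 24, 48 and 72 hours. Include uninduced and cas1 deletion controls.
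- Amplify from the leader to the first existing spacer for about 25 cycles and run a 2% gel. Each new spacer adds 61 bp. PCR favours the unexpanded product, so keep conditions identical.
- Sequence about 50,000 paired 250-base reads per sample, extract sequences between repeats and map them to plasmid and chromosome. Priming gives mostly plasmid-derived spacers with AAG PAMs and a strong strand bias. Gel-purify expanded bands only for spacer mapping, since this destroys frequency information.

Plot early expansion against interference, with plasmid retention alongside, because rapid target clearance can disguise efficient priming. Pilot the PCR on one seed mutant first, and confirm the strain carries F before moving to M13.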